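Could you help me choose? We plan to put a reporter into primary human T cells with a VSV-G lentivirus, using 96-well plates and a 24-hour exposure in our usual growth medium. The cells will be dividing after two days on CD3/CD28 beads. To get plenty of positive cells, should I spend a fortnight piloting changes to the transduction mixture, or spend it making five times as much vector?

The usual fear is that resting T cells take up this vector poorly, but yours will be activated.

What catches my eye is that the entry step inherits its fluid from routine culture. If that fluid makes encounters between particle and cell unproductive, every extra particle suffers the same handicap. Growth medium has a viscosity near 0.8 centipoise (cP), which is well below the optimum for NK cells, perhaps because receptor contact is too brief. I suspect that your larger batch would also be used inefficiently.

Run the pilot, and vary viscosity. In NK cells given a baboon-envelope (BaEV) lentivirus, methylcellulose at 3 cP raises transduction about five- to eightfold without detectable harm, and commercial enhancers neither match nor improve it. The gain seems to need the envelope's receptor, which activated T cells have for VSV-G, but the T-cell evidence is preliminary.

Calibrate the polymer at 37°C, then compare plain medium with final viscosities of 2, 3 and 5 cP on matched donors, at vector doses below saturation. Wash at 24 hours, and adopt thickening if it gives more viable positive cells on day nine.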